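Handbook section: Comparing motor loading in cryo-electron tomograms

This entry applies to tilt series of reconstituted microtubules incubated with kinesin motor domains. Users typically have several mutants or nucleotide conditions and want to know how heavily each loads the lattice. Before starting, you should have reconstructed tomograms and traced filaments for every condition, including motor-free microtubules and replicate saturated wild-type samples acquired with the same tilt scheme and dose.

Most users first project each filament and measure its 80 Å layer line. In tomograms, as in single images, wobbling heads weaken this line and can pass for missing heads.

1. Align and average subtomograms from intact filaments regardless of apparent decoration, because selection inflates coverage.
2. Match protofilament number, defocus and filament orientation, since these affect the profile, the last through the missing wedge.
3. Average axially and scale to the tubulin wall so that samples are comparable.
4. Integrate a wide band outside the wall to get M. This matters most, because motion spreads density and lowers its peak.
5. Compute C = (M − M_bare)/(M_saturated − M_bare). Set the cutoff from the spread of saturated replicates, as no validated threshold exists.
6. Now consult the layer line. Record a weak line with substantial density as disordered binding, because the motors are present even if they reconstruct poorly.
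7. Test conflicting or doubtful cases by co-sedimentation in identical buffer and nucleotide, since averages can miss very mobile heads. Include a microtubule-free tube to reveal motor that pelleted by itself.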